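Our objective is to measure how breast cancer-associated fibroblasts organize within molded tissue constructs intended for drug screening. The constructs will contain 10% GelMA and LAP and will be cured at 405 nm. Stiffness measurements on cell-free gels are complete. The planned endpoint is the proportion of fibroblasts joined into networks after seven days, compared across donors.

Fibroblasts will receive 5 mM N-acetylcysteine for two hours just before harvest, followed by three PBS washes so that free antioxidant cannot impede crosslinking. Even modest LAP photocuring can kill fragile stromal cells, so unequal survival could otherwise masquerade as donor differences in organization.

We will report day 7 viability first and score connectivity among living cells only. Roundness alone will never be classified as inactivity. Because the benefit is unconfirmed in breast fibroblasts, each donor will also contribute constructs without pretreatment, allowing us to check protection directly.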